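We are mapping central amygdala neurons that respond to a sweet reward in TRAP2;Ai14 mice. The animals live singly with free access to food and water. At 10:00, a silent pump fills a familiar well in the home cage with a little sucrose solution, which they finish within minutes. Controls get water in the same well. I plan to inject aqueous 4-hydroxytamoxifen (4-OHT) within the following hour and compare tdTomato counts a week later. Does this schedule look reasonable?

Yes, keep your schedule. A delay of several hours is useful when delivering a stimulus activates the target region and the stimulus itself outlasts that disturbance. Injected formalin is such a case, because the amygdala's response to restraint and puncture fades while pain-driven activity continues.

Your sucrose arrives by pump in the home cage, so there is no delivery-related handling response to wait out. The drink is also brief, and waiting five hours would risk missing the cells you want.

1. Accustom the mice to handling for five days. Keep them singly housed for at least three days before labeling and one day afterward.
2. On the day, make fresh 4-OHT at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80.
3. Run the pumps and record by video when each mouse drinks.
4. Inject 50 mg/kg intraperitoneally within the hour, keeping the interval the same for everyone and alternating between groups. Do this without general anesthesia, which would activate central amygdala neurons.
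5. Leave the cages undisturbed for the rest of the day, and collect the brains after a week.
6. With group identities hidden, count tdTomato cells at matched rostrocaudal levels, keeping sides and subdivisions separate.
7. Adjust for individual background by dividing amygdala cell density by primary visual cortex cell density, after checking that sucrose does not alter the latter.
8. Compare sucrose with water, using one value per mouse for each region.

The 4-OHT injection will contribute some labeling of its own, but that happens at any delay and is shared by your water controls. An excess in the sucrose group can be read in the ordinary way, as activity associated with consuming the reward.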